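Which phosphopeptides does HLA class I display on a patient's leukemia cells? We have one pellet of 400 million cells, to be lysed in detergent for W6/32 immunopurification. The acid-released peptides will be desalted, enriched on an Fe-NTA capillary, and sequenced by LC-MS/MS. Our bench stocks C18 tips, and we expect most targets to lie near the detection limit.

A peptide must survive every stage, so approximately:

signal ∝ starting amount × cleanup recovery × enrichment recovery × ionization efficiency.

C18 can lower two factors together, losing hydrophilic peptides and delivering ion-suppressing detergents and polymers. Protecting both calls for retention by polarity, which means hydrophilic interaction chromatography (HILIC). Therefore, load and wash a conditioned polyhydroxyethyl aspartamide tip using 90% acetonitrile with 20 mM ammonium formate (pH 3), and elute into 50% acetonitrile/0.2% acetic acid.

Enrichment recovery requires an open capillary, so destroy DNA during lysis with 100 U/mL Benzonase plus 2 mM MgCl₂. It also requires iron unoccupied by carboxylates, so esterify the dried peptides twice with anhydrous 3 M methanolic HCl under a hood. Conversion levels off while side products keep forming, which limits each round to 15 minutes.

For standards spiked before cleanup, the same relation gives:

apparent recovery = signal after cleanup ÷ signal before cleanup.

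This can exceed 100% when suppression falls. Direct evidence for phosphopeptides is lacking, so compare this ratio for both tips if any eluate can be spared.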